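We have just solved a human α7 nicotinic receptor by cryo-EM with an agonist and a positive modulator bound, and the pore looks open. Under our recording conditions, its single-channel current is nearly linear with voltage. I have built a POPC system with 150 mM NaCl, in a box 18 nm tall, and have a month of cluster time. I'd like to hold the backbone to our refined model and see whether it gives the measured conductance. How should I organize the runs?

Reserve the first part of your allocation for relaxation. Your model's lateral fenestrations may be too narrow despite its open pore, and holding them there could make a linear channel appear strongly outwardly rectifying.

1. Taper the backbone restraints to zero, then run four 1 µs replicates without a field. Keep the ligands bound with distance restraints near 0.25 kcal/mol/Å².
2. Plot each domain's RMSD, pore water, and the pore, apical and fenestration radii. Settling may consume half the run or more.
3. From the settled portions, choose at least two hydrated snapshots with representative fenestrations before calculating currents.
4. Anchor each backbone to its snapshot at 5 kcal/mol/Å². Treat your refined model likewise as a control.
5. Run 150 ns triplicates at 0, ±100 and ±250 mV, extending them if crossings are rare. With E = V/Lz, 100 mV requires about 5.6 mV/nm.
6. Calculate I = Q/t and check both slopes and their ratio against your recordings.

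Validation is narrow, and some rectification may remain. If every pore collapses, try restraining only the pore during relaxation, although that fallback is untested.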